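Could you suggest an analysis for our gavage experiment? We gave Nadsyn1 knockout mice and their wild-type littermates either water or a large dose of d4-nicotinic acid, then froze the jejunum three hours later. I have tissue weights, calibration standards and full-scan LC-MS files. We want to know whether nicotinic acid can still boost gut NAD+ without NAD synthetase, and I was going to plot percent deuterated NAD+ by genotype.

Base your answer on the amount of NAD+ gained, because your plot could read nearly zero in knockouts that responded well. Nicotinic acid can become its riboside, NAR. BST1 can replace NAR's deuterated base with the mouse's own nicotinamide, and the resulting nicotinamide riboside (NR) makes unlabeled NAD+ without the synthetase.

Convert M+0 through M+4 to nmol per gram, correcting for natural abundance. Within each genotype, calculate Δ = mean(dosed) − mean(water), with confidence intervals, for total, unlabeled and labeled NAD+. Δtotal tells you whether the dose worked.

Then identify the route. Wild types should gain mostly M+3, since redox cycling removes one deuterium, and this checks your tracer. In knockouts, a positive Δtotal close to ΔM+0 supports base exchange if labeled NAR and unlabeled NR also rise, so extract those peaks too. Without those changes, slower NAD+ consumption remains an alternative.

Evidence for this bypass is limited to a little high-dose mouse work. Before crediting BST1, you would need to show that removing it too abolishes the rise.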